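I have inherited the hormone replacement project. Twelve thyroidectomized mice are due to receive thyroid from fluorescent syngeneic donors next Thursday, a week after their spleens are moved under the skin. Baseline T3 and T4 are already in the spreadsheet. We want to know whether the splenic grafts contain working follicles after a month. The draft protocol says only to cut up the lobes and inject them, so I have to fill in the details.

The follicles I eventually count will come from tissue that survives both my blade and roughly two days without circulation. My instinct is to mince to 0.2 mm for oxygen's sake, but grafts that fine tend to vanish. The wait is short, and the greater harm is probably to follicles and capillaries along every cut.

If damage reaches depth t in a piece of width d, about (1 − 2t/d)³ stays intact. Assuming t is 0.05 mm, I keep an eighth at 0.2 mm and nearly two thirds at 0.7 mm, though the model is untested.

So I will specify 0.7 mm pieces, with 1.5 mg per mouse in 75–100 µL of 0.75% hyaluronic acid. They will deform through a 20G needle's 0.6 mm bore without further trimming. If pilot mice bleed, I will use 0.5 mm and 23G.

Not every lab gets the same outcome, so I will verify ours with four-week hormone levels and follicle counts every 50–75 µm. A hormone drop after splenectomy would confirm the source.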